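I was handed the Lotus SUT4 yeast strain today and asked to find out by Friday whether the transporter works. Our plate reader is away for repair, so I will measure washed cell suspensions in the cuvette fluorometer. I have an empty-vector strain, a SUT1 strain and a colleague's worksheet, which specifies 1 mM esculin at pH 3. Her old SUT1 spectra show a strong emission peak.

What would a missing peak mean if I copied her worksheet? It would mean very little. Her transporter has high affinity, and mine probably does not. If its Km were 8 mM, S/(Km + S) would put it at only 11% of capacity, and its spectrum could overlay the vector's despite real transport. Using a cuvette does nothing to change that, and neither does a good SUT1 peak.

I will therefore begin with 8 mM esculin in 25 mM phosphate at pH 5, which suits potato SUT4. That is a narrow precedent, and not every lab finds the same, so I will also run 1, 2 and 4 mM, each with its own vector sample. I must look out for crystals.

After an hour's shaking at 30 °C and two washes, I will excite at 367 nm, record 454 nm and divide by OD600. I will believe a reproducible excess if 20 mM sucrose partly suppresses it while glucose and sorbitol barely do. If there is no excess, Friday's answer is "unresolved," and I will arrange radiolabelled sucrose uptake.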